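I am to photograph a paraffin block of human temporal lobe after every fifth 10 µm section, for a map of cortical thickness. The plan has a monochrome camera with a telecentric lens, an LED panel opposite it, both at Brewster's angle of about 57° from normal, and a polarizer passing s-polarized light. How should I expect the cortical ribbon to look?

This arrangement collects a mirror reflection, yet I want to know what the material is made of. A strong reflection mainly reports a surface's finish, and probably drowns the weaker light coming back from the specimen itself.

My mirror is wax freshly scraped by a blade. So I should expect bold knife lines over a faint ribbon, and a thickness map built on doubtful boundaries. I can't rely on gray and white matter differing in roughness to rescue it.

Contrast returns slightly off Brewster's angle. Once both tissues are exposed, I'll leave the camera and polarizer alone, raise the panel a few degrees and aim it down at the block. There is no established offset, so I'll try several on one face. Faint anatomy under stripes means too little, and buried tissue showing through means too much. I'll keep the best contrast with negligible show-through, even if some stripes survive. Then I'll clamp the panel and identify the ribbon by its anatomy, because moving the light can swap which tissue is brighter.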